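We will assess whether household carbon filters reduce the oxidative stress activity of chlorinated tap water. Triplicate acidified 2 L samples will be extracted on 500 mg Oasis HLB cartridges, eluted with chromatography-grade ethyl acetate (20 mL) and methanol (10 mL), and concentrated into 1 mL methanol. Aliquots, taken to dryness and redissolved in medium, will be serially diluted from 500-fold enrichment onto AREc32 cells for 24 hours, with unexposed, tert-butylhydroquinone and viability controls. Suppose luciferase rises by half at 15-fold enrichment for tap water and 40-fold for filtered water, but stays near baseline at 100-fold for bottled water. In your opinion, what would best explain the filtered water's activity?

The listed controls include no procedural blank. Each extract contains the residue of 30 mL of solvent and anything leached from the cartridge, and unexposed cells cannot reveal whether that material activates Nrf2. A modest signal in filtered water could therefore, in principle, come from the extraction itself.

The bottled water answers this, however. It went through the same acidification, cartridges, solvents and drying, yet stayed near baseline at 100-fold enrichment. Those wells received 2.5 times as much process residue as the wells in which filtered water raised luciferase by half. Background from the method is thus too small to explain the response, and the activity must come from the filtered water.

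The best explanation is that the filter removes only part of the tap water's mixture of reactive compounds, most probably disinfection by-products. Activity scales inversely with the enrichment needed for the same effect, so filtered water retains 15/40, or about 38%, of the original activity, and the filter removes roughly 60%. Partial removal is reasonable for a household carbon bed, where contact time is short, polar compounds adsorb less well, and natural organic matter competes for sites. Because the extracts are taken to dryness, the compounds responsible will be largely nonvolatile ones, with little contribution from trihalomethanes.

I would read the result as a roughly 2.7-fold reduction in extractable oxidative stress activity, with the remainder most likely due to by-products that pass through the carbon.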